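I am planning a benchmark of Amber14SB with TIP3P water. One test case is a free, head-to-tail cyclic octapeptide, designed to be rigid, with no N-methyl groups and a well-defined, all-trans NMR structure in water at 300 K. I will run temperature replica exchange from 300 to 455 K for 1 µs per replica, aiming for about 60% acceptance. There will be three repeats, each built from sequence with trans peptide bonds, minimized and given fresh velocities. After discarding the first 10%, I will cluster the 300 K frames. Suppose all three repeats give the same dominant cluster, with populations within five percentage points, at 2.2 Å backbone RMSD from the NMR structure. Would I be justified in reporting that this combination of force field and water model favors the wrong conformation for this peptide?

For a backbone of only eight residues, 2.2 Å is a substantial difference, usually enough to mean different turns or hydrogen bonds. The reference is well defined and was measured in your solvent at your temperature, so I would not readily blame the experiment. Your acceptance target is also ample, although it describes swaps between neighboring temperatures and says little about whether the ring changes shape.

What would make three repeats agree? They could all have reached equilibrium, or they could all have stayed near where they began. Building from the same sequence by the same procedure and minimizing will probably give much the same ring conformation each time. Fresh velocities are forgotten within picoseconds, so they do little to make those starting points different. Agreement within five percentage points is expected under either explanation.

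A microsecond with replicas reaching 455 K would reassure me for a linear peptide this short. In a small ring designed to be rigid, however, rearrangement can require several torsions to move together, and some barriers may remain slow even when hot. Starting with trans bonds matches the NMR structure and spares you from needing an amide isomerization, but an all-trans ring can still have several well-separated folds. If your construction selects one that rarely escapes, it will dominate all three runs, and discarding 100 ns will not remove it. You would then blame the force field for rejecting a conformation it had scarcely been offered.

Your sampling may well be adequate, but these results would not show it. I would run the same protocol with every replica started from the NMR structure, using the identical topology, and check that the peptide bonds remain trans in the 300 K frames of both sets. If that run leaves the experimental fold and reaches the same populations as the others, you can report the failure with good confidence. If it stays, the outcome depends on the start and the preference remains unknown. Hold the claim until you have that comparison.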